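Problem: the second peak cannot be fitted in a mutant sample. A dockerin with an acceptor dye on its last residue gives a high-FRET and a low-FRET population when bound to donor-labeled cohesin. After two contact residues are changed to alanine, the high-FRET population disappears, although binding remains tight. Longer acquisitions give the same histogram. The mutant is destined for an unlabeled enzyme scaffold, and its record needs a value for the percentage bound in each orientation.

Likely cause: the mutation, the dye, or both together have depleted that orientation. Do not enter zero. Even a terminal dye has different surroundings in the two orientations and can destabilize just one. A weak mutation then looks like a knockout, although the missing orientation may be the majority without dye.

Two wild-type peaks prove only that both orientations survive labeling in wild type. Tight binding can come from the other orientation, and longer acquisitions retain the bias.

Remedy: measure the mutant itself, with and without dye, in one independent assay.

1. Model the dye in both orientations. Look for alternative sites clear of both interfaces and the substitutions.
2. Set up a readout that needs no fluorescence. If the orientations differ mechanically, pull single complexes through site-specific tethers, accepting only traces that show a marker domain unfolding on each partner.
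3. Classify entire traces, since a strong complex may rupture at low force once a stabilizing domain unfolds. Confirm that fractions hold across pulling speeds and that mutations against opposite orientations shift them oppositely.
4. Compare wild-type fractions from pulling and FRET. If FRET underrepresents an orientation, mutations against it will look too effective.
5. Run labeled and unlabeled mutant, ideally beside both forms of wild type. This is the essential step, because dye and mutation effects need not add.
6. Convert each fraction f to odds, f/(1−f). Labeled odds divided by unlabeled odds give the dye bias. Unlabeled mutant odds divided by unlabeled wild-type odds give the mutation's effect.
7. Record the unlabeled mutant's fraction. Relocating the dye gives an additional check.

Meanwhile, enter "unresolved, from near zero to nearly wild type." Evidence across complexes is thin, so no standard correction exists. Brief contacts in pulling may also reflect association rates, so vary the contact time if the scaffold will stand for long before use.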